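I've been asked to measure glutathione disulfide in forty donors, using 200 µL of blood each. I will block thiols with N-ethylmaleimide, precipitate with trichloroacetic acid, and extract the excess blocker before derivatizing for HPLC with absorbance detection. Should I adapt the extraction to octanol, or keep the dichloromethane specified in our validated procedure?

My attention goes to a cleanup step that could leave something of its own behind. Such residues can disable whatever does the detecting. Stripping human cells from blood cultures, for instance, can yield DNA that ruins sequencing pores, probably through contaminants.

I know that dichloromethane costs about half the rate in glutathione reductase cycling when extract fills much of the cuvette, probably because dissolved solvent inhibits the enzyme. Chloroform and ethyl acetate are worse. For that assay I would use three five-volume octanol extractions and keep about 95%.

But that loss requires a reductase, and my procedure contains none. The column separates the derivative, and the detector measures its absorbance directly, so there is no cycling rate to suppress. Octanol would mean revalidating for no gain. I'll extract with dichloromethane as written and calibrate as usual.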